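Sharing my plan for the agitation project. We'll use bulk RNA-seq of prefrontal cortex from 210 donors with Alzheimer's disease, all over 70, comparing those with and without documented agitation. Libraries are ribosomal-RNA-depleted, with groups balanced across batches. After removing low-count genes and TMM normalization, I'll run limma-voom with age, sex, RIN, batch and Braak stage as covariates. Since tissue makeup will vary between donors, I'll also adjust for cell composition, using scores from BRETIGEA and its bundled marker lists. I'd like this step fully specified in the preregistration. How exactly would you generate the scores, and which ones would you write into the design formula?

BRETIGEA summarizes each cell type by the dominant shared variation among its markers, so a score is useful only if that cell type drives the variation. The bundled lists cover neurons, astrocytes, oligodendrocytes, microglia, endothelial cells and oligodendrocyte precursors (OPCs). With 210 donors, degrees of freedom are no obstacle to including all six. Ribosomal depletion is common to every library and batches are balanced, so neither should create a group difference.

Glia in Alzheimer's cortex change their expression as well as their numbers, which means adjustment could absorb some activation related to agitation. Using many markers limits the influence of individual reactive genes, although the results must still be read as conditional on relative marker scores, which are not cell fractions.

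The OPC score is more doubtful. The other five types are either abundant or transcriptionally distinctive. Precursors supply little RNA in aged cortex, and many of their enriched genes are also expressed by neurons, astrocytes or oligodendrocytes. Modest changes in those neighbours could dominate the score, and the software would still return a plausible number. It is therefore reasonably likely to track something other than precursor abundance, which argues for omitting it.

Generate the scores once, blind to agitation, from filtered, TMM-normalized log2 CPM with a prior count of 2. Use gene symbols as row names, keeping the most highly expressed row for duplicates. Call brainCells with nMarker = 50, species = "combined", method = "SVD", scale = TRUE and celltypes = c("ast", "end", "mic", "neu", "oli"), stating the package version. Give voom the filtered counts with their TMM factors, without residualizing them.

Preregister one sensitivity analysis without the scores, since composition could itself contribute to agitation. The primary formula should be ~ agitation + age + sex + RIN + batch + Braak + ast + end + mic + neu + oli, with batch and Braak as factors and no OPC term.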